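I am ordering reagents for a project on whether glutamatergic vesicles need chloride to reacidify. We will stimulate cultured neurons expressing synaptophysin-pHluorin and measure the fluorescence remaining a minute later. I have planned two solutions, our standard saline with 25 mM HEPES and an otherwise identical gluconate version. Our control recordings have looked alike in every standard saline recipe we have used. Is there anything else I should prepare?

Add sodium methanesulfonate and MES to the order. Prepare six salines by pairing each of your three anions with both 5 and 25 mM HEPES.

Recipes that behave alike in normal chloride can diverge without it, because the vesicle's endpoint becomes sensitive to captured buffer. Your gluconate recipe could leave residual fluorescence that vanishes with lighter buffering or methanesulfonate.

Use a poststimulus MES wash at pH 5.25 to isolate internalised vesicles and fit their dimming. Credit chloride only with effects shared by all four substituted salines. Expect slower acidification, although that expectation rests on little evidence.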